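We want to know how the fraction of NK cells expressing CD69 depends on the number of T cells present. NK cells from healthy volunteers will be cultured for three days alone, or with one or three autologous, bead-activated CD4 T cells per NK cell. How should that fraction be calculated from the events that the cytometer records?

Label the NK cells before mixing, and let that label define the denominator. The reason follows from how events enter a gate.

Suppose that a sample contains N live NK cells. A CD3−CD4− gate rejects a fraction f of them. Let a be the CD69-positive fraction among those retained, and b the fraction among those rejected. The number of positive cells is N(1 − f)a + Nfb, so the quantity we want is

p = (1 − f)a + fb.

The conventional gate reports only a. Its error is therefore

a − p = f(a − b).

For NK cells cultured alone, f is near zero and the error is negligible. After three days with activated CD4 T cells, however, roughly 5–40% of NK cells stain for CD3, and many show dim CD4, while still bearing CD56, CD16 and NKp46. Thus f can be large in exactly the wells that we are testing.

The other factor, a − b, has not been pinned down, so the error could be positive, negative or negligible. The argument for a dye is that it separates the cell types clearly and includes both groups of NK cells, giving p without any assumption about b.

The procedure follows from this.

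1. Verify NK purity, since the dye marks every cell in the tube.
2. Treat the NK cells with 5 µM CFSE for 10 minutes at room temperature, and wash.
3. Set up all ratios and the NK-only control from that labelled stock.
4. After three days, disperse aggregates and stain for viability, NK markers, CD3, CD4 and CD69.
5. Take live, CFSE-positive singlets, keeping those that are CD3-positive or CD4-dim.
6. Set aside events that reach T cell brightness for CD4, as suspected doublets or contaminants, and call the remaining count N.

For every well, divide the number of CD69-positive events in that population by N.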